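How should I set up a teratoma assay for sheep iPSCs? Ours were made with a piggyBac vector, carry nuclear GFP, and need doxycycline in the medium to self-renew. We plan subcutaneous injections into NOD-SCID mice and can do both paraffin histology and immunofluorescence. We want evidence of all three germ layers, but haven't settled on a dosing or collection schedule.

Best answer. Start from the fact that your cells' growth is driven from outside, by something you will presumably remove to let them differentiate. A mass produced that way can look securely established while remaining dependent, and may collapse when the drive stops.

This happens with doxycycline-dependent pig iPSCs, whose grafts can take seven weeks to approach 10 mm and just one week off the drug to lose half that diameter. A lingering need for the transgenes is the probable reason. The evidence is slim even in pigs, so treat it as a possibility in sheep. If it holds, early withdrawal and late collection would leave too little tissue, and your line would seem less potent than it is.

I would borrow the pig approach of growing first and withdrawing briefly. Give at least six mice 2 mg/mL doxycycline in their water from injection, and keep an untreated group for the same duration. Stop dosing when each tumor is close to 10 mm, within your humane limits. Daily measurements from then on should reveal whether sheep grafts regress as well.

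Collect after seven days, or as soon as the diameter halves or reaches 5 mm. Pig grafts can already express markers of all three layers after that week, so stain yours for βIII-tubulin, smooth muscle actin and SOX17, counting only cells with GFP-positive nuclei.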